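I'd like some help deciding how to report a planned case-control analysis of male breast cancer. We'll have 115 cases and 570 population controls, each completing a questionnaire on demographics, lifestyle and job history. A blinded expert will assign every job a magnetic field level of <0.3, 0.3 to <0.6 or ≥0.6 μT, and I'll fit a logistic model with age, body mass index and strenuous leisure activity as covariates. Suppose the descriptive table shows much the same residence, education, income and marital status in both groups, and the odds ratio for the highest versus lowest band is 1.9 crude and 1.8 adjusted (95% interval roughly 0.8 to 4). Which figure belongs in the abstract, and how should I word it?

The adjusted estimate comes from your planned model, so it is the natural headline. The move from 1.9 to 1.8 shows that age, body mass index and leisure activity together account for little of the crude association.

You might wonder whether residence, education, income and marital status should also be in the model, since they can track occupation. To confound appreciably, they would also need to be related to being a case, and your groups are much the same on all four. Adding them is unlikely to move the estimate by much relative to its uncertainty, so keep the model as planned.

The wording should reflect the interval, which runs from a slight reduction in odds to a fourfold increase. Avoid both "exposure increased risk" and "there was no association". Put the crude figure and the middle band in the results table, along with case and control counts for each band.

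In the abstract, use the adjusted 1.8: "Among 115 cases and 570 population controls, the odds ratio for male breast cancer with occupational magnetic field exposure of ≥0.6 μT versus <0.3 μT was 1.8 (95% CI 0.8 to 4.0), adjusted for age, body mass index and strenuous leisure activity. The estimate suggests a possible increase in risk, but is imprecise and compatible with no association."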